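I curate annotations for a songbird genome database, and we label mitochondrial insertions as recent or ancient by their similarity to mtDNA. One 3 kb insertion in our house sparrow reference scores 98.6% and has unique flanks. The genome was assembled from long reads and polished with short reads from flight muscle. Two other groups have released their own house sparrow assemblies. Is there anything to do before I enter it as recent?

Flight muscle is packed with mitochondria, so their reads probably swamped the nuclear ones and may have rewritten this insertion during polishing. That could make it appear severalfold younger without disturbing its position. Find the matching flanks in both other assemblies and score all three interiors against one mitogenome. Similar percentages corroborate yours, and empty sites in close relatives would support "recent". If yours is several points higher, or is the only copy, reconstruct it from raw long reads anchored in the flanks. Leave it marked unverified until then.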